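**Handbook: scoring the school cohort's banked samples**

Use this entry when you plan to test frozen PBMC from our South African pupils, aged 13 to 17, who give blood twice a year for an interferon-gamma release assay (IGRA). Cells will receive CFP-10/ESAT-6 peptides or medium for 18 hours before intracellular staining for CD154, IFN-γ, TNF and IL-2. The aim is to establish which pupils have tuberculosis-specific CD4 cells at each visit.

1. Count CD4 cells expressing IFN-γ, TNF or IL-2, because these rise significantly on IGRA conversion. Background-subtracted CD154 does not, and it appears in over half of adolescents before they convert.
2. Compare stimulated and medium counts using the MIMOSA mixture model. Require a false discovery rate of 0.01 or less and at least triple the background frequency, since small excesses can occur by chance.
3. Test whether CD154 distinguishes our IGRA-positive from our IGRA-negative pupils, because findings vary between laboratories. Until it does, record nobody as sensitised on CD154 alone.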